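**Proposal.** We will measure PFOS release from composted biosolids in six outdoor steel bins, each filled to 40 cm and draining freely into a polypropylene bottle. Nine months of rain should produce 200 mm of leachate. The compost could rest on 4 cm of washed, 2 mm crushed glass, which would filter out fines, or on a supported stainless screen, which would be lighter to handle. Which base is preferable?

**Review.** The first option sends a trace contaminant through a large area of material presumed to do nothing. Weak attractions, multiplied over such an area, can strip much of a solute from solution. Radiochemists can lose most of a tiny batch of labelled peptide to the vial, and discover it only by measuring the emptied container.

Your equivalent of the vial wall is probably the air-water boundary throughout the damp glass. If PFOS collects there, the bottles will underreport release and the compost will seem safer to spread than it is.

In drained quartz sand, each centimetre sets PFOS breakthrough back by something like 65 mm of drainage. That figure is rough, and its application to crushed glass is only my suspicion, but it would mean 260 mm for your bed, against 200 mm available. You should aim below about 20 mm.

I recommend the screen, which ought to avoid this storage, though that needs confirming. Drip PFOS and bromide through both bases at the expected drainage rate, without flooding them. Through a suitable base they should emerge almost together. Should any granular layer remain in the design, extract it undried at the end and report its PFOS alongside compost and leachate.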